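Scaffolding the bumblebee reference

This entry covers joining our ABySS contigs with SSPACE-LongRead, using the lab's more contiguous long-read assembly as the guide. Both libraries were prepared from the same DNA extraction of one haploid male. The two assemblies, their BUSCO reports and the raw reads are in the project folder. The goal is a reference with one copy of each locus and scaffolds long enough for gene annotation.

A guide can pass false duplicates to clean contigs when it holds both alleles of a locus, as a Supernova megabubbles export from diploid or pooled animals does. Here, both inputs come from a single haploid male. There is no second haplotype to import, so scaffold as usual, without choosing a pseudo-haplotype or purging haplotigs.

1. Run SSPACE-LongRead with the ABySS contigs as input and the guide as it stands. Its long sequences supply order and orientation.
2. Record N50, total length and gap content before and after, to show what the joins achieved.
3. Run the routine BUSCO assessment with the same lineage set as before, so that the scores are comparable. Completeness should hold or improve.
4. Map the reads back and inspect weakly supported joins, because repeats can mislead any scaffolder. Break joins that the reads contradict.
5. Proceed to repeat masking and annotation. Keep duplicated genes that have normal read support, since they cannot be two alleles from this male.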